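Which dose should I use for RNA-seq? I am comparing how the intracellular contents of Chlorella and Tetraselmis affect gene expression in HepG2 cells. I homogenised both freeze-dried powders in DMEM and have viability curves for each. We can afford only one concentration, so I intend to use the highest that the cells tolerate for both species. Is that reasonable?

Remake the extracts first. Growth-medium residue on either powder may be setting your limit, possibly orders of magnitude too low, leaving you sequencing barely treated cells. Filtering cannot remove it once dissolved.

Before homogenising, wash each powder twice by mixing gently in DMEM at 10% w/v and pelleting slowly. Repeat your curves beside unwashed extracts for the full exposure, then use half the lower washed limit, confirming viability. The harmful material remains unidentified, so test the washes on cells and check them for leaked protein and pigment.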